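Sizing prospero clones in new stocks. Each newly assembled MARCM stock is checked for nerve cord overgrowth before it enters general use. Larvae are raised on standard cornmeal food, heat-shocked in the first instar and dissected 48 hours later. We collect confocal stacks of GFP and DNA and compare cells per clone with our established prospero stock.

Count these clones directly from GFP.

1. Confirm the timing on the vial. GFP undercounts become a concern when late-induced clones spend about a week in larvae that cannot pupariate, where quiescent-like neuroblasts lose the label and must be found by Miranda staining. Two days after early induction, clones are actively growing, so that precaution is unnecessary.
2. Outline each separate green clone through the stack, because clones span several planes.
3. Count the enclosed nuclei and compare stocks using per-animal means, since clones within a larva are not independent.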